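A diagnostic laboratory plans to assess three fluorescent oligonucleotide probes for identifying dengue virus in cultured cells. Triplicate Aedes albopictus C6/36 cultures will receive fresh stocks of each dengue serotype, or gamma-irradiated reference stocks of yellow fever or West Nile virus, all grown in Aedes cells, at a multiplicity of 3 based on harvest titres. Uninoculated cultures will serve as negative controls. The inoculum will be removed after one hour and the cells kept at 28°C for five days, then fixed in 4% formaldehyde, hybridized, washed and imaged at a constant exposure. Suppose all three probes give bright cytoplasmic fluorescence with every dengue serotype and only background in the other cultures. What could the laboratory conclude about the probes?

A negative hybridization result shows specificity only if the non-target RNA was present in amounts comparable to the target. The fresh dengue stocks will replicate in C6/36 cells and fill the cytoplasm with viral RNA over five days. Would the yellow fever and West Nile cultures do the same?

Both viruses normally grow well in these cells, but these stocks were gamma-irradiated, a treatment used to abolish infectivity by damaging the genome. The multiplicity of 3 is based on titres at harvest, before irradiation, so the infectious dose actually delivered is essentially zero. After the inoculum is removed, the small amount of damaged RNA left behind will not be amplified and will decay. These cultures are effectively extra uninoculated controls, and they would be dark even with a probe that bound both viruses perfectly. That matters because related flaviviruses share conserved sequences.

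The comparison needs repeating with infectious stocks under appropriate containment, or with fixed infected cells from a reference laboratory. Abundant viral material should be confirmed in those cells with virus-specific probes or a pan-flavivirus antibody.

For now, the laboratory could conclude that all three probes detect all four dengue serotypes with little background in C6/36 cells. It could not conclude that they distinguish dengue from yellow fever or West Nile virus.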